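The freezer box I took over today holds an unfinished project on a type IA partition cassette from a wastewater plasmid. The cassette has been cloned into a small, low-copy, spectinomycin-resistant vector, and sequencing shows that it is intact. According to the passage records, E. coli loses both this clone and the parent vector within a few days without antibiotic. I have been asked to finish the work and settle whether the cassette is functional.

Repeating the passages with this clone would settle little. Even an intact cassette can look dead if its ParB moves out from parS and silences the vector's replication or selection genes. Adding terminators would not prevent that.

I will rebuild it with the entire operon, its promoter and parS between two symmetric, high-affinity lac operators. Everything needed for replication, selection and scoring goes outside. Most importantly, the backbone gets lacIq, so there is enough LacI to sit on both operators and stand in ParB's way. Stopping at the operators could simply reproduce the old result, whereas extra repressor might keep a working cassette in more than half the cells. IPTG stays out of the broth because it would release LacI.

I will run the new insert and an empty control on backbones with and without lacIq, in independent triplicates. Nonselective plates at generations 0, 20 and 40 will give the plasmid-bearing fraction, and qPCR will reveal copy number changes. Rescue only with lacIq would point toward masking by ParB. There is little precedent, so I need those controls before trusting the explanation.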